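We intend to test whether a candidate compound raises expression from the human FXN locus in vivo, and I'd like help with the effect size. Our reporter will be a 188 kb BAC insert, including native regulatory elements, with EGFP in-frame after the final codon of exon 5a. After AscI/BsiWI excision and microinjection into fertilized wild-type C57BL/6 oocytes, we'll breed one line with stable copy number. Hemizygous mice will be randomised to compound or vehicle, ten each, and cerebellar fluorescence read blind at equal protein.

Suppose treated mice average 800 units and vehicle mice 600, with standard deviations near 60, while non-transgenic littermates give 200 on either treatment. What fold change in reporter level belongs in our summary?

Your signal begins with transcription from the human locus on the BAC. With one stable line and hemizygous animals throughout, copy number and integration site are shared by both groups. Transcripts that use exon 5a produce the fusion, while those with alternative endings go unseen, but 5a encodes the main form of frataxin, so little of interest is lost there.

The protein then enters mitochondria and is trimmed at its amino terminus, which leaves the carboxyl-terminal EGFP attached. A tag larger than frataxin could impair its folding or interactions. However, these mice retain their own frataxin, and the reporter only needs to be made and to fluoresce. Loss of frataxin activity in the fusion would not change your ratio, and any constant effect on stability or maturation would apply to both groups.

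Some reporter could next be left in the pellet when you clear the cerebellar homogenate. A constant fractional loss also cancels. To explain this result, the compound would have to improve recovery by half relative to total protein, which is implausible with identical, thorough lysis.

At the reader, tissue and instrument background add to the EGFP signal, and that contribution does not cancel in a ratio. Your non-transgenic littermates put it at 200 units and show that the compound does not change it. The reporter therefore contributes 600 units in treated mice and 400 in vehicle mice, and the raw ratio of 1.33 would understate the effect.

Report a 1.5-fold increase, or 50%, in background-corrected cerebellar FXN-EGFP reporter level, calculated as (800 − 200)/(600 − 200). With ten mice per group and standard deviations near 60, a rough 95% confidence interval is 1.3 to 1.7, provided the background is reasonably well determined.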